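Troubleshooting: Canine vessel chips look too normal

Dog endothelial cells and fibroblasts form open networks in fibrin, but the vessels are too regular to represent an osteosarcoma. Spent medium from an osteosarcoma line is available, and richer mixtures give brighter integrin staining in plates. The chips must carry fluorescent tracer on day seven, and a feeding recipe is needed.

Feed one part spent medium to two parts fresh from 48 hours. Half or more may brighten staining, but it distorts vessels until flow becomes unreliable. Drop supplemental VEGF and FGF at 24 hours, controls included, because this dose is known to work on that schedule. Keep other supplements at normal final strength. Since continued VEGF and FGF suit unconditioned networks in some labs, try both schedules with and without spent medium. The limit rests on one colorectal line, so also test lower fractions, and let day-seven dextran passage decide.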